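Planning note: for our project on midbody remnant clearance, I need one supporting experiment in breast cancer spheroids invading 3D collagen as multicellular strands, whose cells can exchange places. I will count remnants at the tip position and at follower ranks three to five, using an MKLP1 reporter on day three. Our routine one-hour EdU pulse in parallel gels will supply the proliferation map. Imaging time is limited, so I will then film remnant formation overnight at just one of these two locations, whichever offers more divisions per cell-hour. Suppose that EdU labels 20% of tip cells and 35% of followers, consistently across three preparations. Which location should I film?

The quantity needed is the number of divisions occurring at each position per cell-hour. A one-hour EdU pulse reports the fraction of cells at that position that are in S phase. Taking 35% against 20% as a 1.75-fold advantage for followers requires that S phase lasts about as long in both groups, and that cells divide where they replicated their DNA.

Sampling noise is an unlikely explanation, given agreement across three preparations. Poor EdU penetration is also unconvincing, since it should favour the exposed tips. Little rearrangement is expected during the pulse itself, so the map probably shows fairly well where S phase occurs.

A labelled cell, however, must still finish S phase and pass through G2 before dividing, which takes several hours to half a day or more. In these strands it can change places during that time. If cells tend to move forward in G2, followers could do most of the DNA synthesis while tips host a disproportionate share of divisions. If leaders instead drop back before rounding up, the follower advantage could be much greater than EdU suggests. Both patterns could give the stated percentages reproducibly, and nothing given shows that exchange is independent of cell-cycle stage. The remnant counts cannot settle this, because they also reflect inheritance, release and clearance, the very processes under study.

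A closer measure is available without spending the overnight session. Cells in anaphase or telophase are dividing where they are seen, and these stages are brief and comparatively constant in length. They can be recognised from the nuclear stain in the parallel gels, or from MKLP1 at the spindle midzone in the day-three images, although their rarity means pooling many strands.

Choosing followers from EdU alone therefore carries a real risk of filming the less productive location. The choice should wait for a count of anaphase and telophase figures per cell at the tip and at ranks three to five, and the location with the higher frequency should be filmed.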